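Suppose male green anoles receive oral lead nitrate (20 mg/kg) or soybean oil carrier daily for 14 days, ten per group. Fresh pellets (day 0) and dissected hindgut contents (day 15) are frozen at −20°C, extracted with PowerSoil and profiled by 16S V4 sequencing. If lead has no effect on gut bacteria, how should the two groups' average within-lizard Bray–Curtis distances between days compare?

Each within-lizard distance combines change over time with a change of sample type. Bacteria in a voided pellet have passed through the cloaca, contacted urates and met oxygen, and while awaiting collection, aerotolerant members may grow as anaerobes stall. Hindgut bacteria remain in a relatively oxygen-poor environment until dissection. Freezing then largely halts growth, and DNA from cells that die remains measurable. These different histories, together with two weeks of handling and oil dosing, should produce distances above zero even without a lead effect.

The first risk is that this mismatch biases the group comparison. To do so, it would have to differ systematically between treatments, for example through longer waits before freezing in one group. Both groups undergo the same pellet-to-hindgut comparison, so the mismatch should raise both averages similarly. It could obscure a small real effect, but should not create one.

A second risk is that the treated bacteria encounter nitrate as well as lead, and some can respire it. For a roughly 5 g anole, the daily dose is about 0.1 mg of salt, containing roughly 0.6 micromoles of nitrate. This could matter if it reached the hindgut intact, but nitrate is readily absorbed upstream, so a sustained community shift is unlikely. Residual lead might also inhibit PCR, but it would have to survive inhibitor removal and column washing and then distort relative abundances, which is unlikely with this extraction.

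If lead has no effect on the gut bacteria, the two groups should have approximately equal average within-lizard Bray–Curtis distances, both above zero and possibly substantial, assuming both receive the same oil volume. The control average represents the combined contribution of time, carrier, handling and sample type. Evidence for a treatment effect would be a departure from that average, rather than change between days alone.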